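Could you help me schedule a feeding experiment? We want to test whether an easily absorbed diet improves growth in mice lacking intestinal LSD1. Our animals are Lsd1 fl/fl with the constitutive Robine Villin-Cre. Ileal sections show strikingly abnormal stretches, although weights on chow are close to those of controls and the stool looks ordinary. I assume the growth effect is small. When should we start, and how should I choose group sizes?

Ordinarily you would size the groups from your pilot weights, but these mice may have almost no deficit to rescue. Your driver can leave LSD1 in roughly 10-40% of the lining, which probably covers for the abnormal stretches.

First, import JAX 021504, since full deletion should bring slower growth and diarrhea. Breed it to your floxed stock, then return Cre-positive heterozygotes to fl/fl mates, keeping Cre-negative fl/fl siblings as controls.

Before scaling up, stain rolled duodenum, jejunum, ileum and colon from a few knockouts for LSD1. The stroma should stain, while the share of positive crypts should be close to zero in every segment. A PCR band cannot tell you that.

Next, weigh pups from two weeks old. Other labs have had mixed outcomes, and strain effects remain possible, so confirm that the deficit appears in your hands. Use those weights to size a genotype-by-diet comparison, and introduce the diets as solid feeding begins.

Finally, count positive crypts again at the endpoint, so that you do not credit the diet for growth supported by undeleted tissue.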